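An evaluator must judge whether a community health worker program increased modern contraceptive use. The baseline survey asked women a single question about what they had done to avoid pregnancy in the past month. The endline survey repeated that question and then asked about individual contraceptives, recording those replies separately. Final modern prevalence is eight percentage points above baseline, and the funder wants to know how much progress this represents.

A method enters the data either because a woman volunteers it or because she accepts it when named. Let M, T and C be the weighted shares volunteering modern methods only, traditional methods only and both. Let Δ denote each share's change after naming.

Modern prevalence starts at M + C, so naming adds G = ΔM + ΔC. Traditional prevalence gains ΔT + ΔC if every method counts, but only ΔT under most-effective-method coding, which assigns concurrent users to modern.

Only the endline includes G. It follows that:

Comparable change = observed change − G.

Crediting all eight points assumes that G is zero, meaning that women volunteer all modern use. Yet even implant and injectable reports can double in some settings when named. G can rival ΔT + ΔC, should be expected to exceed ΔT, and can reach ten points or so, enough to explain the entire rise.

Evidence on this varies between research groups, so check by calculating G from the endline records at each site. Then compare volunteered answers across rounds. Attributing any remaining rise to the program requires further evidence, such as a comparison area.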